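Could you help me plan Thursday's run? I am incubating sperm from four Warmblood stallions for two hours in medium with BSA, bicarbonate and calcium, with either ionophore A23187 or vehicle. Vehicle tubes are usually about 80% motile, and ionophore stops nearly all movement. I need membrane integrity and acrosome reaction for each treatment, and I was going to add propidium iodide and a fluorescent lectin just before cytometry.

Switch to a fixed preparation. Your motile controls will agglutinate, hiding live cells from the gate and inflating baseline acrosome reaction. Ionophore frees those cells by immobilizing them, so it could appear to improve survival.

Score motility separately for every tube, then proceed with incubations at room temperature, protected from light.

1. Dilute to one million sperm in 1 mL of Dulbecco's PBS containing calcium and magnesium.
2. Incubate with 1 µL of fixable red viability dye for 30 minutes, then add 145 µL of 16% paraformaldehyde. Both must precede disaggregation, which harms unfixed membranes.
3. Pellet, wash in calcium- and magnesium-free PBS with 2 mg/mL BSA, and pellet again.
4. Apply 200 µL of 1% Triton X-100 for 10 minutes. Add 800 µL of wash buffer and spin.
5. Resuspend in 133 µL of Accumax with 10 µL of FITC-PSA (about 37.5 µg/mL final). After 10 minutes, add 200 µL of Accumax and acquire.

Report intact (dye-dim), total reacted (PSA-dim) and live reacted (both dim) beside motility. If control integrity trails motility by much over four points, inspect for clumps.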